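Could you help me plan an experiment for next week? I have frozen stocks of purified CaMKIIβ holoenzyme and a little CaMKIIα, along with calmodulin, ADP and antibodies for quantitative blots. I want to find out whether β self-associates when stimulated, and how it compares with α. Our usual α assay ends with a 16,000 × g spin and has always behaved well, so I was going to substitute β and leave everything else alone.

Make one essential change: collect the β reactions at 100,000 × g. Your usual spin leaves most induced β clusters in suspension, probably because they are smaller or less compact than those of α. You could get an excellent α control and still wrongly conclude that β does nothing.

1. After thawing, clear both stocks for 45 min at 100,000 × g and 4 °C. Clearing must be as hard as the assay spin, or old aggregates may end up in your pellets.
2. Set up each isoform on its own at 0.5 µM in low-salt buffer at pH 6.4, with 10 mM MgCl2, 2 mM CaCl2, 1 mM ADP and 1 µM calmodulin. Allow 5 min at room temperature. Abundant α can bring β down even at low speed, so a mixture would not answer your question.
3. Alongside these, make controls in pH 7.4 buffer with EGTA and no calcium, calmodulin or ADP.
4. Give equal volumes of induced and control reactions 30 min at 100,000 × g and 4 °C.
5. Put a matching set through your 16,000 × g spin, where α will confirm that induction worked.
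6. Blot equivalent shares of pellet (P) and supernatant (S), and work out P/(P + S). For each isoform and force, show the induced value, the control value and their ratio.

Do not be put off by some kinase in the high-speed control pellets. That is the background against which you judge induction. If the controls are mostly pelleted, however, check your stock again and cut the spin time. Try this first with your own rotor and volume, because the best force has not been established.

You should see β respond less than α at either speed. If its increase appears only in the ultracentrifuge, report self-association into clusters that are probably smaller or less dense, bearing in mind that you have not measured their size directly. An increase at both speeds would point to large clusters.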